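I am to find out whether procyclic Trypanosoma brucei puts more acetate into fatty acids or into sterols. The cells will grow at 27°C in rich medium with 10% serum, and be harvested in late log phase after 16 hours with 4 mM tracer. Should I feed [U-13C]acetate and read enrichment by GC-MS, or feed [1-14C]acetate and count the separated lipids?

Enrichment is an average over everything in a pool, new or not. When only a small part responds, the remainder drags the average towards no change. I remember that when people must recall a demonstration, a minority start copying even its failures, for unknown reasons, and the group mean passes this off as mild general forgetting.

My unresponsive majority would be existing and serum-derived fatty acids. The pool is five to ten times larger than the sterol pool, which tempts me to expect more label in it. Yet the two receive similar amounts. With 13C, endogenous sterols show enrichment while total fatty acids stay at background, probably through dilution. I would wrongly award all the acetate to sterols.

So I'll take 14C, which has negligible background and readily detects this synthesis. I'll give about 10^8 cells 10 µCi in 5 ml, transesterify the extracted lipids, and separate methyl esters from sterols by thin-layer chromatography. Dividing each band's dpm by the medium's dpm per nmol of acetate gives the amounts to compare.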